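A response that depends on a shared resource shrinks as other consumers are added, even when the responder itself is unchanged.

Certain bacteria make a fungus produce pigment from across an agar plate. Thin fungal growth colours clearly, but dense growth hardly does, possibly because the inducer is divided among too many cells. An observer may wrongly decide that nothing diffuses.

The membrane transporter OCT1 carries drugs into and out of cells. Offering a second drug outside can slow the export of one already loaded, possibly because the second enters and ties up the transporter's inner face. Both explanations, though unproven, involve too many claims on one supply.

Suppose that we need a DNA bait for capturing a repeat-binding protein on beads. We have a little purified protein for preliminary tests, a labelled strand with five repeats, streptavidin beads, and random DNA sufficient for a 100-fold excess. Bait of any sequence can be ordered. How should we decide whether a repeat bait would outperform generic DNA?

The convenient test, challenging a gel shift with the random DNA, would also stretch one resource across many consumers. Protein takes the place of the inducer or transporter, and random DNA that of the extra cells or second drug. With limiting protein and saturating probe, the signal remaining is about 1/(1 + x/r), for an x-fold excess of an r-fold weaker competitor. A fivefold preference leaves only 5%, so we might settle for an inferior bait.

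Even a strongly selective protein can lose its shift in this test. Moreover, no adjustment of doses will reveal a better target that is absent, such as the opposite strand. Order both strands, the duplex and scrambled controls matched for length and composition, all biotinylated. Measure each directly by surface plasmon resonance at equal, low density, beginning with twofold protein steps from 50 to 800 nM. Choose a repeat bait if its apparent dissociation constant is clearly below its scramble's, taking whichever form binds most tightly.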